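Have you ever wondered whether a blank stays true once an experiment starts?

Microbiologists follow growth by how much light a culture blocks. In brown wood extract, however, bacteria can lighten the liquid, probably by breaking down some of its ingredients. The lost colour cancels some of the added cloudiness, and against a sterile blank a growing culture can appear idle.

Materials scientists follow the crosslinking of silk and tissue matrix by rising fluorescence. Yet the matrix has a glow of its own, which sinks when the enzyme and peroxide go in, possibly through oxidation. Subtract the starting value, and crosslinking reads low or even negative.

In each case a second contributor shares the signal and refuses to hold still. Now to your project.

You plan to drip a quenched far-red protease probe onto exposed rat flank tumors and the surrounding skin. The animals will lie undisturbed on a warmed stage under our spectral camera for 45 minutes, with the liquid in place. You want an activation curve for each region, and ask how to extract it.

Your counterpart to the brown liquid and the glowing matrix is unreacted probe, since quenching is seldom complete. Where it collects you would overstate activation, and where it drains or is consumed you would understate it, even after subtracting the first frame. A puddle could pass for an active margin.

You may have an advantage over those single-channel measurements, though. Intact probe can emit a different spectrum from activated probe. That is known for one Cy5 probe, so yours needs testing.

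Image the tissue and bare stage first. Take the intact reference from skin immediately after application, avoiding tumor, which can activate probe within a minute. Take the activated reference from tumor at its peak, and subtract the matching autofluorescence from both. If the peak-normalized shapes differ beyond replicate scatter, unmix with all four references and plot only the activated component. Otherwise, use one dye spectrum with baseline subtraction and an inhibitor control.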